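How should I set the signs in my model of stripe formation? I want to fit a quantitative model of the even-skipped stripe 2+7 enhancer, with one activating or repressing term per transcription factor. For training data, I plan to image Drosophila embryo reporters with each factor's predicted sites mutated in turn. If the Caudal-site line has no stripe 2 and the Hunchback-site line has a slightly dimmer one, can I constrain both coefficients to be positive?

Best answer: Each of those measurements comes from an enhancer whose remaining sites still affect one another. Here, the sequences at the predicted Caudal sites stop Hunchback from repressing. Mutate them and Hunchback silences stripe 2. Mutate only the Hunchback sites and there is little repression to relieve. Mutate both and the stripe returns. Two positive coefficients would leave that silencing out of your model entirely.

Collect four genotypes at one genomic insertion site: wild type, each single mutant and the double. Include a blocking interaction when the Hunchback-site mutation restores lost expression without raising it in the otherwise intact enhancer. Check both conditions, because removing an ordinary repressor's sites can also rescue. Attach the interaction to the mutated sequences, since Caudal protein isn't established as the blocker.

Follow-up: Is that guaranteed to give me the right signs?

Reply: You can rely on it to expose Hunchback repression in this reporter. It won't exclude an additional activating contribution from either factor. Leave those contributions free, and put the double mutant in the training set before fitting.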